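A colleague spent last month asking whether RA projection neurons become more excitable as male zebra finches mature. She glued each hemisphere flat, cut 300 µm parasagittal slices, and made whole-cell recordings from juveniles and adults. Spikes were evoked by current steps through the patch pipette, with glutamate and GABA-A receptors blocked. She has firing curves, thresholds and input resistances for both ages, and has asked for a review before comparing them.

The preparation suits the question, and she should go ahead. Flat parasagittal cuts become a concern when someone stimulates the HVC tract to measure the total strength or number of inputs to RA. Those axons can leave the slice on their way to the cell, which shrinks the maximal evoked current. For that work, it is worth mounting the hemisphere dorsal side down on a ramp of about 26° and checking whether the maximum grows.

Her stimulus, however, comes through the recording pipette, with fast synaptic transmission blocked. None of her measurements requires a continuous axon from HVC, so tilting should matter little and there is no reason to repeat the recordings.

She should apply the same criteria for recording quality at both ages, and confirm that temperature, bridge balance and baseline voltage were handled consistently. She can then plot firing rate against injected current and compare slopes, thresholds and input resistances, treating cells as nested within birds. Any remaining birds should be sliced just as the earlier ones were.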